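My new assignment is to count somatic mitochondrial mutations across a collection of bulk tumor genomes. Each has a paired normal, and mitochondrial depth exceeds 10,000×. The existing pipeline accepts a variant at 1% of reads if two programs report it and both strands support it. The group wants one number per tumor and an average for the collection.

These calls come from tallying mismatched reads, which include reproducible errors as well as mutations. Such errors can survive great depth and every filter listed, so if calls crowd just above 1%, I should suspect overcounting. I will start from a 5% minimum, knowing it loses some true variants. Then I will compare substitution types and strand bias at 1–2%, 2–3% and 3–5% with those above 5%, looking especially for surplus T>G. I will lower the minimum only if all the added ranges match, and label mismatching ranges unresolved.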